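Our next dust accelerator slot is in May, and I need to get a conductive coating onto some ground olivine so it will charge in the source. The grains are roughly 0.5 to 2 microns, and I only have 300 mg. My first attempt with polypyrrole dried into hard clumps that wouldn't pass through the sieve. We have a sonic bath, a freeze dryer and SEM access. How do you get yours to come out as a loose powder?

I would freeze dry it straight from water and use less polymer. Hard clumps usually form when evaporating water pulls the grains together and surplus polypyrrole cements them. Work in 50 mg batches so that you get several attempts.

As a starting point, sonicate 50 mg in 5 mL of water for ten minutes, add about 5 microlitres of fresh, colourless pyrrole, then add 45 mg of ferric chloride hexahydrate in 1 mL of water dropwise with brisk stirring. That should give a coat of roughly 20 to 30 nm, depending on surface area and yield. Stir overnight at room temperature. The acidic mixture can etch olivine, so check the magnesium to silicon ratio afterwards. About 20 mg of ammonium persulfate works faster and avoids added iron, but it also turns acidic and leaves sulfate.

Wash by gentle centrifuging and resuspension four or five times, discarding any fine black material that stays suspended, and never let the pellet dry. Resuspend in 5 to 10 mL of water, sonicate briefly, and freeze at once as a thin shell, ideally in liquid nitrogen. Dry for 24 to 48 hours with filter paper secured over the mouth, and vent slowly so the powder stays put.

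Look at it in the SEM without sputter coating. You want separate grains that don't charge up. Polymer bridges mean you should halve both reagents, while bare, charging patches call for a second coat. A resistance check on a pressed pinch against bare olivine is also useful. Your first batch may be recoverable by sonicating, washing and freeze drying, so practise on that.

If it still clumps, electroless platinum coating is the established alternative, and is better if organic background peaks matter. Ask for a source test before May, but coat the final batch within a few weeks of the run and store it dry and dark, because polypyrrole slowly loses conductivity.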